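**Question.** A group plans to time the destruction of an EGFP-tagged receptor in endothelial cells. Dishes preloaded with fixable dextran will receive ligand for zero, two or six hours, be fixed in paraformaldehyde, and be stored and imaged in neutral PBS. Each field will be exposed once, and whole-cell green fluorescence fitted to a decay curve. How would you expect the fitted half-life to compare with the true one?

**Model answer.** Photobleaching is the usual concern with a fading signal, but one exposure per field cannot produce a cumulative decline.

The real difficulty is that the target moves from an exposed position to an enclosed one during the measurement. When detection depends on something supplied from outside, withdrawal behind a barrier resembles loss. Thus antibody staining of intact T cells can show the receptor TIM-3 falling while its total rises, because much of it lies inside.

Here the outside supply is neutral buffer, and the enclosure is the lysosome, whose acidity suppresses over 90% of EGFP fluorescence. Lysosomal GFP can remain undetectable despite fixation and neutral storage. Residual acid is a plausible, unconfirmed reason. Since later samples should hold more receptor in lysosomes, they stand to lose more signal. Provided new receptor synthesis is blocked or allowed for in the fit, the fitted half-life is therefore likely to be too short, with delivery counted as destruction.

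Missing GFP should not be assigned to degradation until cells have been permeabilized at neutral pH. At each time, the group should fix paired dishes and give one 0.25 mg/mL saponin in neutral PBS for 20 minutes at room temperature. They should image both identically and compare background-subtracted GFP in dextran-positive compartments, where a gain would reveal masked tag. Actual loss should be established by following total receptor over 24 hours on immunoblots.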